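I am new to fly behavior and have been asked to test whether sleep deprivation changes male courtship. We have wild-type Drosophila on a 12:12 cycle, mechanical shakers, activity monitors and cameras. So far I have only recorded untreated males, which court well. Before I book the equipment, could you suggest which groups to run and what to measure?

Book a 16-hour deprivation window, from lights-off (ZT12) until four hours after lights-on (ZT4). That should produce a severe deficit. Stopping at dawn after 12 hours leaves courtship about normal and could persuade you that sleep is irrelevant, even though 12 hours from ZT16 to ZT4 does reduce it.

Prepare three groups of roughly 24 males. Shake the first throughout the 16 hours for 15 seconds each minute. Shake the second from ZT20 to ZT4 for 30 seconds each minute, and leave the third alone. Begin 10-minute assays for all three at about ZT4.5, using small chambers and decapitated virgin females.

Both shaken groups accumulate 240 minutes of agitation and have equal recovery time. If the second courts much more than the first, you have grounds to blame extended sleep loss over physical stress.

Track walking to make sure the males remain mobile. Monitor separate flies for sleep lost and for rebound, using the same hours before deprivation as the baseline. Start with a pilot, because support for these timings comes from a single laboratory, and state the schedule in your conclusion.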